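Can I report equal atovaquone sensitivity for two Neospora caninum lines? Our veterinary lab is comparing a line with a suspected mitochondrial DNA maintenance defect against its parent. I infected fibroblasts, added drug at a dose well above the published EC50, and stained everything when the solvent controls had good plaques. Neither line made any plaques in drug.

Calling them equally sensitive could mean counting living parasites as dead. A plaque requires repeated rounds of growth and lysis, and a line with impaired mitochondria may survive atovaquone while growing too slowly to keep your controls' schedule.

Repeat with a longer incubation. Let the parasites invade without drug, remove those still outside, and add atovaquone or matched solvent until fixation. Shortening exposure would test recovery after washout instead.

Leave scoring plates undisturbed and examine spares at high magnification at your usual endpoint. Clusters of healthy vacuoles without clearing mean you should wait. Fix solvent controls on their own plates before plaques merge. Once the treated spares become countable, fix both lines' treated plates together. Include small plaques, calculate 100 × treated plaques / solvent plaques for each line, and report both fixation days.

About day 12 is a starting point, but it comes from a single Toxoplasma lineage, so let your spares set the date for Neospora. Plaques that appear only late suggest tolerance, though they could reflect either slow replication or regrowth as the drug decays.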